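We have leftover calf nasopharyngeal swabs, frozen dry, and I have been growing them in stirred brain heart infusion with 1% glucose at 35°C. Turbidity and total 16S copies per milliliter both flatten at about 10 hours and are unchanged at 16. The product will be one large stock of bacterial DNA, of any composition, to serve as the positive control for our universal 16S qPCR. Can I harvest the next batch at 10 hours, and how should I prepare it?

Yes, harvest at 10 hours. A plateau in total growth misleads when you need a particular member of the mixture, since a minor species such as Histophilus somni can keep increasing after the dominant ones stop. That calls for timing the harvest from its own curve in known-positive swabs. Your stock can have any composition, so total bacterial DNA is the quantity you care about, and you have already measured when it stops rising.

1. Set up the batch with the same broth volume, temperature and stirring as before, so that your existing curve applies. Include an uninoculated broth to reveal contamination of the medium.
2. Read turbidity as you approach 10 hours and confirm that it has reached the usual plateau. If a culture is lagging, let it level off.
3. Pellet the cultures and remove the broth, using your normal containment for bovine clinical material. Freeze the pellets if you cannot extract that day.
4. Extract the DNA with your routine bacterial protocol, carrying an extraction blank alongside. Keep within the kit's capacity, because dense pellets can overload columns.
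5. Pool the extracts, mix well and measure the concentration by fluorometry. Pooling ensures that every aliquot contains the same material.
6. Run a tenfold dilution series in the universal assay. Successive dilutions should be about 3.3 cycles apart, and narrower spacing at the concentrated end suggests inhibition.
7. Choose a working dilution within the linear range that amplifies well ahead of the blanks, which often give a late 16S signal from reagent DNA.
8. Freeze single-use aliquots, and run several on different days to establish an acceptable Cq range.

Label the stock as mixed bacterial DNA with its batch date, and run any replacement alongside it before switching. Neither a longer incubation nor a set of species-specific curves would improve it for this purpose.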